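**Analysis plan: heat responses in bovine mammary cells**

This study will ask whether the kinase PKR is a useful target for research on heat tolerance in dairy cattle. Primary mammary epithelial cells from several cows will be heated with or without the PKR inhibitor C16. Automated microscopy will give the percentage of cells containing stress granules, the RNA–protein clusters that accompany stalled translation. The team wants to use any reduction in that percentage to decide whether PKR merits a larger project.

A quick report equating fewer granules with less PKR signaling could send the larger project after the wrong protein. In rat kidney NRK-52E cells, 5 μM C16 blocks arsenite-induced granules while leaving phosphorylation of PKR's substrate, eIF2α, undiminished. It also redistributes the RNA-binding proteins HuR and TIA-1 from nucleus to cytoplasm. Heated bovine cells may or may not respond that way, and granule counts alone would not reveal it if they did.

**Groups.** Each cow's cells will be divided among vehicle, C16 alone, heat alone and C16 with heat. Dose, temperature and timing will match the main experiment. Separate wells will receive 300 μM arsenite for 45 minutes as a starting condition for a positive granule control.

**Deciding measurement.** Lysates collected when the imaging wells are fixed will be blotted for phosphorylated and total eIF2α. We will compare their ratio between heated samples with and without C16, within each animal.

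**Imaging.** Granules will be scored by staining endogenous YB-1, a mainly cytoplasmic marker. For HuR, we will calculate each cell's mean nuclear intensity divided by its mean cytoplasmic intensity. C16 alone will be compared with vehicle, and C16 with heat will be compared with heat alone. A lower ratio will count as relocation.

**Interpretation.**

1. If granules form normally, analysis will proceed with the usual controls, and any HuR movement will be listed as a side effect.
2. If granules are lost but phosphorylation is maintained, we will not ascribe the loss to reduced eIF2α signaling, irrespective of HuR. We will first try a lower concentration that still inhibits PKR, or PKR depletion, repeating all measurements to learn whether the change helps.
3. If granules and phosphorylation decline together, we will test the attribution by PKR knockdown.

We will recommend PKR for the larger project only if genetic depletion supports its role.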